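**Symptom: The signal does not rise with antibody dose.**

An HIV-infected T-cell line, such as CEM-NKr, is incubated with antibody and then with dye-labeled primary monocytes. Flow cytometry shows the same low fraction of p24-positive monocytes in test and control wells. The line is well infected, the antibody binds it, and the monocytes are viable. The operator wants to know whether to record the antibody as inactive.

**Likely cause:** Suspect the target first. A line that serves well in killing assays only has to be contacted there, whereas phagocytosis requires the monocyte to surround it. CEM cells are larger than monocytes, which is probably why even active antibodies can give a flat curve. Make the smaller primary CD4+ T cell your default target.

**Remedy:**

1. Isolate blood CD4+ T cells by negative selection and activate them with phytohemagglutinin for 48 hours. Use them three to four days after infection, with 10–40% of viable cells p24-positive.
2. Coat 30,000 targets per well with antibody for 30 minutes at 37°C, starting with 0.05–1 µg/mL. Include matched irrelevant isotype and no-antibody wells.
3. Add 90,000 dye-labeled monocytes and leave for three hours. Readings before two hours may miss specific uptake.
4. Wash, stain surface CD3, fix, permeabilize, and stain p24.
5. Place the p24 gate using the no-antibody wells. Positive monocytes should be negative for surface CD3, which marks targets stuck to the outside.
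6. Calculate specific phagocytosis as the percentage of dye-positive monocytes that are p24-positive with test antibody, minus that percentage with irrelevant antibody.

Expect only a minority of monocytes to turn positive, over a background of a few percent. Settle the dose and incubation time in a pilot.

**If doubt remains:** Uptake of antigen-coated beads cannot show that a whole cell will fit. For IgA, confirm that the effectors express CD89, particularly if you substitute THP-1 cells. Imaging helps separate whole ingested cells from virions or fragments.

Results with cell lines are mixed across laboratories, and the role of size has not been isolated. Put your line and primary targets on one plate with the same monocytes. If only the primary targets respond, the earlier negative reflected the target choice.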